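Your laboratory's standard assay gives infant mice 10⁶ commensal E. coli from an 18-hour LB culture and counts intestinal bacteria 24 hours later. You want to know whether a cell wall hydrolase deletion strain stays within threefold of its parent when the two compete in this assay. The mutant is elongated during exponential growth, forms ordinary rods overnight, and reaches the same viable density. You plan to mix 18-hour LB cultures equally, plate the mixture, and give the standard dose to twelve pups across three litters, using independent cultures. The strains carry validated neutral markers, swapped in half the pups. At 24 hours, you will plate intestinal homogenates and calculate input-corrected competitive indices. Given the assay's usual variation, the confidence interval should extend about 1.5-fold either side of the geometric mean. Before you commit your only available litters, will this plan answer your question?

The mutant's shape matters because a long cell or an unseparated chain makes just one colony, however much material it contains. If I mixed elongated cells with ordinary rods, and they then divided into short cells inside the pups, the mutant would gain colonies without any real advantage. But my inoculum comes from 18-hour cultures, when the mutant forms ordinary rods and reaches the parent's viable density. The strains therefore enter on comparable terms, and plating the mixture corrects any remaining imbalance.

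The mutant may elongate again as it grows in the intestine. That could make it more vulnerable to bile, change its retention or yield fewer colony-forming units for the same mass. Would any of these mislead me? My question is whether its viable count keeps up with the parent's at 24 hours in this assay, so they would all be part of the outcome I want to measure. I could not say which caused a deficit, or extend the result to long-term colonization, but I am asking neither.

The markers are validated as neutral, and swapping them would expose an unexpected effect. Independent cultures keep one odd flask from deciding the result. Pups and litters will differ in total colonization, but both strains share each animal, so much of that variation cancels in the ratio. That leaves precision. With an interval extending 1.5-fold each way, a geometric mean of one gives limits of about 0.67 and 1.5, comfortably inside one third to three. Any estimate between about 0.5 and two would support staying within threefold, while one below about 0.22 or above 4.5 would establish a larger difference. An estimate near either boundary would be inconclusive, as it could be with any affordable number of animals.

I am reasonably confident that this will answer my question unless the true difference lies close to threefold. I will commit the three litters to the plan unchanged.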